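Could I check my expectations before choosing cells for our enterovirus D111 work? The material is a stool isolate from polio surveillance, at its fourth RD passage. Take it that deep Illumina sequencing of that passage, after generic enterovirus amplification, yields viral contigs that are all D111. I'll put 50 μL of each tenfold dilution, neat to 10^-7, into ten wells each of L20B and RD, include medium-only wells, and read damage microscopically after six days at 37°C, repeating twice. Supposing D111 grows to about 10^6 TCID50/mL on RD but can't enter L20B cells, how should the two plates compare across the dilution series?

Following the virus into the wells, 50 μL of your stock delivers about 50,000 TCID50 neat, 5 at 10^-4 and 0.5 at 10^-5. On RD, a successful infection spreads through repeated cycles, so six days should reveal even wells that received very little virus. On L20B, particles that cannot enter stay in the medium or stick to surfaces and gradually lose infectivity. Any damage there would have to come from something else in the inoculum.

The serious candidate in surveillance material is poliovirus, which would travel through the RD passages and then grow on L20B using the human poliovirus receptor. Even a minor component could give damage over several dilutions. However, poliovirus grows well on RD, and generic enterovirus amplification should capture it. You sequenced the very passage you will use and found only D111. A trace below the assembly threshold is possible, but it is unlikely to have stayed that rare through four permissive passages. An unrelated passenger such as reovirus could be missed by the amplification, although nothing here points to one.

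The other possibility is toxicity from carried-over material. The original stool has been diluted through four passages, leaving essentially spent medium and RD debris. At most, I would expect slight rounding in neat wells that disappears on dilution and does not transfer on passage.

The plates should therefore differ sharply. On RD, expect ten of ten wells positive from neat through 10^-3, nine or ten at 10^-4, roughly three at 10^-5, zero or one at 10^-6, and almost always none at 10^-7. That puts the 50% endpoint near 10^-4.7. L20B should resemble the medium-only wells throughout, with no measurable titre, conservatively below 20 TCID50/mL and more than four logs below RD. RD is the line to use.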